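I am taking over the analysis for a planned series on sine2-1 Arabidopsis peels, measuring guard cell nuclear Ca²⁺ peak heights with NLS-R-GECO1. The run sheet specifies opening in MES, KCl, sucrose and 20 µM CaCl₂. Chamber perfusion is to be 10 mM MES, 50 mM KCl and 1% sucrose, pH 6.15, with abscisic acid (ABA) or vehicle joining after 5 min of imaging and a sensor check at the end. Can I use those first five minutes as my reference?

I need those minutes to represent resting nuclei. They fail to do so when Arabidopsis peels are perfused with the full opening buffer, because guard cell nuclei then show Ca²⁺ fluctuations ahead of any ABA. That happens in sine2-1 as well as wild type, and it depends on the 20 µM CaCl₂ in the solution.

So what will be flowing during my reference frames? The sheet lists only MES, KCl and sucrose for the chamber. The 20 µM CaCl₂ belongs to the opening incubation, and peels opened that way give largely quiet baselines once they are in buffer without it. Whether added calcium starts the fluctuations or just allows them makes no difference to me, since it is absent from the perfusion.

The standard analysis fits, and the sheet can stay as written. I will take each nucleus's mean over the first 5 min as F₀, convert its trace to (F − F₀)/F₀, and compare peak heights between the ABA and vehicle runs.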